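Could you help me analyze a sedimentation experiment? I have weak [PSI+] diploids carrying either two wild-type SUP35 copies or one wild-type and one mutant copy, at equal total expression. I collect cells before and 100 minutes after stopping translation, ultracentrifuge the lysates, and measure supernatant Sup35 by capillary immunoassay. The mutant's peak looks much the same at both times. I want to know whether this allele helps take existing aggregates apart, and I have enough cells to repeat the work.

Your supernatant peak reflects two opposing flows. Hsp104 releases Sup35 from aggregates, while aggregate ends keep capturing monomer even without synthesis. Capture dominates in weak variants, so soluble Sup35 normally falls. Your unchanged peak could conceal enough release to cancel that fall.

Sample at least five log-phase cultures per strain. Split each between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104, and sample again at 100 minutes. Confirm that the supernatant signal is monomeric, because shrinking polymers can escape pelleting. Then calculate R = soluble after / soluble before for each culture and treatment.

Compare the mutant's R with the wild-type R, rather than with 1. Conclude that resolubilization is enhanced only if the mutant's R is significantly higher and guanidine significantly lowers it, restoring the decline. That restoration shows that the protein can still be captured. Wild type with guanidine gauges the inhibitor's general effect.

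If the result is negative, try a higher mutant dose. A positive result is indirect evidence of release and does not establish net clearance.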